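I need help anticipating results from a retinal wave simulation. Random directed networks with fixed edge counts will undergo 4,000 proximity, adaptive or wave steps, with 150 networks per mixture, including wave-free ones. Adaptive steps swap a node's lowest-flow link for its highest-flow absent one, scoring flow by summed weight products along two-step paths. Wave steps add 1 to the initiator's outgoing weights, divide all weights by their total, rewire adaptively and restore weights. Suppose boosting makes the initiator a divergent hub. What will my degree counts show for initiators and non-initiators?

Dividing by the total might seem to erase the boost, but it scales every two-step product by the same factor, leaving the flow rankings unchanged. Restoring the weights afterwards also leaves the rewired links in place, so degree changes accumulate.

A divergent hub has many outgoing links, and with edge count fixed, whatever initiators gain must come from other nodes. Their targets receive those links, so initiators need not gain in-degree.

On your supposition, initiators will show out-degrees well above the network mean and above matched nodes in wave-free runs. Non-initiators will average a lower out-degree, only slightly lower if initiators are few, while the overall mean stays constant.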